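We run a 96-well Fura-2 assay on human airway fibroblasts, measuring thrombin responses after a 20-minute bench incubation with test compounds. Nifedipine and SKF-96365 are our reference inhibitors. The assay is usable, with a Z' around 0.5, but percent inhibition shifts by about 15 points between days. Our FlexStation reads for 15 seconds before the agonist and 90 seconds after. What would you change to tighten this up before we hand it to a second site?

I'd first replace the bench incubation with 20 minutes in the dark at a fixed temperature matching the reader. Room temperature varies between days and sites, and nifedipine degrades quickly under lab lighting, so dilute it fresh in amber tubes. Stagger compound addition by column, since twelve 105-second reads otherwise roughly double the last column's exposure.

Next, standardise thrombin, because drifting potency shifts percent inhibition. Share one lot in single-use aliquots, dilute it with 0.1% BSA, and confirm your EC80 each day. Fix passage range, seeding density and serum starvation too.

Then check your references. Nifedipine can itself raise calcium in some lung fibroblasts, even at 1 µM, as can SKF-96365 at higher concentrations, and a raised baseline or drained stores mimics inhibition. Your cells may differ, so record each full incubation once against vehicle, from a drug-free baseline. Drop nifedipine if it raises calcium, or if 50 mM KCl (replacing NaCl) evokes nothing, which makes functional L-type channels unlikely.

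I'd also extend the read to 30 seconds before and about 180 after, adjusting the stagger, and score peak and plateau separately. The peak is mostly store release, so entry blockers should show more clearly later.

Normalise each plate to vehicle and no-thrombin wells, compare baselines with vehicle, and track reference IC50s separately. If nifedipine fails either check or stays erratic, use a PAR1 antagonist such as vorapaxar as the transfer control. Before handover, run an identical plate on three days and agree acceptance limits, such as Z' of at least 0.5 and IC50s within threefold.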